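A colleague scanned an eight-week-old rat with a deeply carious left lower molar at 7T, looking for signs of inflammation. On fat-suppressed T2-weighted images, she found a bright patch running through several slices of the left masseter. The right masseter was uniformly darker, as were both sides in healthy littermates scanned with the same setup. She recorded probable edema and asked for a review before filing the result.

The patch lies in muscle, outside the tooth. Brightness misleads when it is confined to a young rat's molar pulp horn, because healthy horns are normally bright and look similar under moderate caries. The masseter has no such normal bright zone, as the opposite side and the littermates confirm. Increased T2 signal there can therefore be read in the ordinary way, as increased tissue water. Her comparison with the unaffected side is appropriate, and the finding of probable edema can be filed as written.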